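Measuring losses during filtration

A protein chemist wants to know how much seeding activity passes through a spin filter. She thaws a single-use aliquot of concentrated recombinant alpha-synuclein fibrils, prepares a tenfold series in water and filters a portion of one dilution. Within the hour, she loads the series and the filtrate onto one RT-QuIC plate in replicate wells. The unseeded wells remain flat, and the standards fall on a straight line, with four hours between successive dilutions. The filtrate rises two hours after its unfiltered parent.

A lag calibration holds when standards and unknowns seed equally well at equal concentration. It can fail when fibrils are frozen and thawed after dilution in water, which can shorten lags, particularly at the dilute end. It can also fail when the unknowns are in a different fluid, such as cerebrospinal fluid, that alters the reaction.

Here only the concentrated stock was frozen. Every dilution came from that aliquot, was made in water and went onto the plate within the hour. The ordinary standard curve therefore applies.

Take each lag as the final reading before the signal leaves baseline, scoring with the well identities hidden. Fit lag = a − b × log10(concentration), and confirm that the filtrate lies within the fitted range. Its activity relative to the parent is 10^(−Δt/b), where Δt is its delay. With Δt = 2 hours and b = 4 hours, the ratio is about 0.32. The chemist can report that roughly a third of the seeding activity passed through, together with the spread among replicates.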